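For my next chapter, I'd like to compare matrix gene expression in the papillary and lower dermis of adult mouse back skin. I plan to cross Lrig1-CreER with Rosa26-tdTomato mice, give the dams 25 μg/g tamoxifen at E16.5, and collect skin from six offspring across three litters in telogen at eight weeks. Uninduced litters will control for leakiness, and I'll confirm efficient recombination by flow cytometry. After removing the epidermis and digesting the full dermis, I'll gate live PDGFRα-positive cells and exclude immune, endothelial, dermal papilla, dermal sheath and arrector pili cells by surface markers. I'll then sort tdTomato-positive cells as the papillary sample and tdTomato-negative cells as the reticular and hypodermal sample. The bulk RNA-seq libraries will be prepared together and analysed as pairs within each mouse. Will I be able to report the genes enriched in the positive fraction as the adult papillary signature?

Your tomato label records which cells expressed Lrig1 around E16.5, while the word papillary describes where a cell sits when you collect it, more than eight weeks later. The claim depends on how well those two things agree.

Much of what could otherwise mislead you is covered. The uninduced litters will expose leakiness. Lrig1 also labels epithelial cells, but removing the epidermis and gating on PDGFRα should exclude them. The upper lineage contributes to the dermal papilla, sheath and arrector pili, and you are gating those out too. Collecting in telogen, preparing libraries together and pairing within mice should keep hair cycle, batch and animal differences from driving the result.

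None of those steps tells you about depth, though. Between labelling and harvest, the skin expands enormously, fibroblasts become separated by matrix, and the tissue remodels around cycling follicles. Descendants of upper dermal cells may end up deeper, and the adult upper dermis may contain cells that never carried the label. Flow cytometry can show plenty of recombination, but digestion has already erased position. Some unlabelled papillary cells in the negative fraction would mostly weaken the contrast. Labelled cells spread through the lower dermis would be more serious, because you could get a clean, reproducible gene list that reflects ancestry, and nothing in the statistics would warn you.

I am confident that the design compares lineages, but I would not assume that it compares adult layers, and I cannot tell from here how much mixing to expect.

So keep the cross and the sort, but fix a strip of back skin from each mouse before digestion. Before paying for libraries, section it and count labelled and unlabelled PDGFRα-positive cells by depth, away from the follicles and arrector muscles. If labelled cells are largely confined to the papillary layer and account for most of its fibroblasts, you can reasonably report a signature enriched for adult papillary cells. Unless the sections show that, report it as the adult expression profile of the E16.5 Lrig1 lineage, and frame the chapter accordingly.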